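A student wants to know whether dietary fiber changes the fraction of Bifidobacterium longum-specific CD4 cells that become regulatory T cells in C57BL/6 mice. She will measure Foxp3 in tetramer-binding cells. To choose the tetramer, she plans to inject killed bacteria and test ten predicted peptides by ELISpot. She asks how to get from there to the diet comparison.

Her screen primes with whole bacteria, which could cost her the tetramer she needs.

**Why might it fail?** Cells recognizing any single epitope may remain too rare to detect.

**What should she do instead?** She should expand them by peptide immunization, then recall separately with peptide and whole killed bacteria. Both background-subtracted responses must exceed those in adjuvant-only mice, because only bacterial recall demonstrates natural processing.

**When can she compare diets?** She can start once the tetramer detects more CD44-high CD4 cells in colonized than sham-treated mice, with minimal CD8 staining.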